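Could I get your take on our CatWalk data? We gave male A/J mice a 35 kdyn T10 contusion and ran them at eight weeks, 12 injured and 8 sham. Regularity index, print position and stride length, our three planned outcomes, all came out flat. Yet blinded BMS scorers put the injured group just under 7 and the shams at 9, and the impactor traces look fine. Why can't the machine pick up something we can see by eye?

My best bet is that your A/J shams already walk poorly on the CatWalk. Uninjured A/J mice can have irregular step order, abnormal print positions and short strides, leaving little room for a deficit to show on your three outcomes. I'd check four things, in this order.

1. Look at the raw sham values and videos. Regularity nearer 50% than the 80% or more expected in C57BL/6 would support this. A few good open-field passes can still earn such mice a BMS of 9.

2. Export paw support from the same runs: first the percentage of time on girdle support (only both forepaws or only both hindpaws down), then four-paw support. These can reveal redistributed weight even when step order is already irregular. They need confirming in your setup, so compare with your shams using two-sided tests and label them exploratory.

3. Pull out the BMS subscores. Much of the gap between 7 and 9 reflects paw rotation, trunk stability and tail position, which your three outcomes barely capture. If the points were lost there, both tests are right. Examine paw angle and hind base of support, also as exploratory.

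4. Plot each outcome against speed, since slower walking shortens strides and increases multi-paw support. Reanalyse uninterrupted runs at comparable speeds, checking that your filters don't discard the worst mice.

A/J mice also lack dysferlin and develop muscle pathology from around four to five months, although early disease is unlikely to explain this alone.

Next time, record preinjury baselines and, if it holds up, make girdle support primary and four-paw support secondary. A/J mice tend to be slow and hesitant, so training to a home cage goal box may help. If they won't cross steadily, make BMS and its subscore primary, backed by ladder errors and spared white matter.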